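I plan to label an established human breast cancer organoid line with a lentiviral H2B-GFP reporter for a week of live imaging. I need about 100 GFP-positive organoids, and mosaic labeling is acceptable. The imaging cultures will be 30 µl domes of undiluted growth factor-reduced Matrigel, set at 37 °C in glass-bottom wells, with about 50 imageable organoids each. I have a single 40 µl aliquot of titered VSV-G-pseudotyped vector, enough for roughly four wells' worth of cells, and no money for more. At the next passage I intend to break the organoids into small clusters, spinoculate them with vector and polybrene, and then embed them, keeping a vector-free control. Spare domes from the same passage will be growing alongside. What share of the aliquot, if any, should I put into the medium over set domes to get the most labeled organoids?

Four wells at about 50 organoids each gives me 200 candidates, so half need to carry some GFP. Since mosaics count, one transduced founder cell in a cluster can be enough. If a cluster has ten accessible cells and each has a 10% chance of transduction, about 65% of clusters would be labeled. Those numbers are only illustrative, but they show that I don't need exceptional efficiency.

They also show that extra vector gives shrinking returns, because it increasingly lands in clusters that are already positive. Doubling the dose in that example would take me from 65% to a little under 90%. So could the last few microliters do more good over the spare domes, where every organoid is still unlabeled?

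That depends on the particles getting in. A lentivirus is roughly 100 nm across, comparable to or larger than much of the mesh in undiluted Matrigel, and a 30 µl dome is a millimeter or more deep. The vector would be diluted into hundreds of microliters of medium and would lose infectivity over hours at 37 °C, so a longer incubation should add little. VSV-G helps with entry into a cell but does nothing for travel through gel. I would expect occasional labeling near the dome surface, mostly far from the glass where imaging is worst. Meanwhile, I have no evidence that the spinoculation is saturated, and with only 200 candidates, taking vector away could drop me below 100. Even a true surplus would be better spent on more suspended clusters.

The other way to lose organoids is to kill the clusters. Prolonged polybrene exposure and time out of matrix can eventually cost more in survival than they gain in transduction. But this is an established line, I am keeping clusters rather than single cells, and embedding follows the spin, so I see no reason to alter the procedure. The vector-free control will show how well they recover. Dilution of the label over the week isn't a concern either, since the reporter integrates and passes to daughter cells.

I am confident about where the vector will work best, and moderately confident of reaching 100. None goes over set domes. All 40 µl goes into the spinoculation as planned, and the spare domes stay as untransduced backup.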